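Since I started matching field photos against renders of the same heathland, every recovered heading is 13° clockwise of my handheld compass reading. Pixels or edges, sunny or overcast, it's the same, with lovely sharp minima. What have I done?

You've most likely used two different norths. Sharp minima with a constant offset suggest that the matching works and the reference is rotated. Your compass reads magnetic north, while the model probably uses true or grid north.

Look up the declination for your site and date with the NOAA or BGS calculator. A declination of 13° east would explain it exactly, since true bearings would then be 13° greater than magnetic ones. Allow for grid convergence if the model uses a map projection, and check that the compass has no declination adjustment already dialled in.

If the local value is only a few degrees, as in Britain and nearby Europe, suspect the camera's zero. The image column you treat as forward may not match the direction you sighted along. Failing that, the model may have been rotated on import, or something magnetic on the rig may be deflecting the needle.

To separate these, stand clear of the equipment, sight a distant mapped landmark and compare your corrected bearing with the map, then repeat beside the rig. That tests the compass. Next, aim both the real and virtual cameras along that bearing and see which puts the landmark off its forward column. Correct the offset at its source and confirm at a second location. Your existing photos should all remain usable.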